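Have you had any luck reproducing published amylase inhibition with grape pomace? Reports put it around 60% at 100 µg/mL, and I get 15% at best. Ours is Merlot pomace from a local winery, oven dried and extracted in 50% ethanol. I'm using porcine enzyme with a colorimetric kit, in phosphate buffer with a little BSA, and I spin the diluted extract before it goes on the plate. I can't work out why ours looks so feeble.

My best bet is the BSA, helped by the spin. Much of grape pomace's amylase inhibition comes from tannins, which bind BSA readily. If you dilute in that buffer and then centrifuge, you may be discarding your inhibitors in the pellet. Even soluble complexes leave less tannin free to act on the enzyme.

You can test this on one plate. Dilute the extract with and without BSA, and run each spun and unspun at 30, 100 and 300 µg/mL. Give each condition its own uninhibited control and enzyme-free blank, keep ethanol matched at 2% or less, and preincubate with enzyme for ten minutes. Include acarbose, and check whether the kit reagents also contain protein.

If omitting BSA restores inhibition, leave it out and dilute the enzyme just before use, with chloride present and about 0.1 mM calcium for stability. If spinning costs activity even without BSA, the problem is solubility, so clarify the stock in 50% ethanol and dilute it at the last moment.

If neither matters, look at the pomace. Red winemaking has already extracted some tannin, and hot drying, particularly well above 60 °C, can make the remainder harder to recover. Try freeze-dried or 40 °C material, grind it with the seeds, and extract twice with 70% acetone at about 10 mL/g, removing all the acetone before assay. A commercial grape seed extract makes a useful comparison: if it inhibits strongly and yours doesn't, your material is probably the weak point.

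If both look weak, compare methods. Many papers use starch, whereas kits often use small substrates that can give quite different inhibition, and more enzyme also makes tannins look weaker. Repeat one paper's starch assay at its enzyme concentration, checking that your 100 µg/mL and theirs both mean dried extract in the final reaction.

Should you still get 15%, that may simply be right for this pomace. Report results with and without BSA, since inhibition that survives other protein is more relevant to a meal.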